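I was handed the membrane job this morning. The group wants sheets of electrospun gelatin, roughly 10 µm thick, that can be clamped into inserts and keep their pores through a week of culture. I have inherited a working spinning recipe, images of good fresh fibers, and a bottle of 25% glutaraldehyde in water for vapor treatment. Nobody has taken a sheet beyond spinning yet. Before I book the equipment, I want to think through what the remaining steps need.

My chamber will be humid, so bare fibers could merge. A frame would only help handling, and weaker treatment would leave them dissolving too soon.

I'll therefore lay down about 175 µm of polyvinylpyrrolidone fibers, spin gelatin onto them, and expose both for 90 minutes in the hood. Won't the collapsing backing flood my pores? Apparently it takes up moisture and forms a film underneath while the gelatin keeps its diameter. I can clamp the stack dry, soak that film away, then quench and wash. The mechanism is only inferred, so I'll image an unbacked sheet alongside.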